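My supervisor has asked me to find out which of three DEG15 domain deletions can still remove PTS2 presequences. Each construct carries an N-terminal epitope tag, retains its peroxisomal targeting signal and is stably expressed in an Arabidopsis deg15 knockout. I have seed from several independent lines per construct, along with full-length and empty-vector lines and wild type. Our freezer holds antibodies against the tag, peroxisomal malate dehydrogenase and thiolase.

The natural first move is to blot for malate dehydrogenase and see which constructs bring back the mature band. Is there any reason to distrust that? There would be if I were adding purified enzyme to the precursor, since in vitro even unrelated proteases cut its junction correctly. I would then need thiolase and citrate synthase cleavage to establish specificity. But these constructs are working inside knockout plants, where this maturation depends on DEG15. The ordinary blot answers my question, so I will go ahead.

1. I will sow all the lines together and harvest seedlings at the same age, so that developmental differences do not complicate the comparison.
2. I will freeze the tissue promptly, extract it in denaturing buffer and load equal amounts of protein on a gel that resolves precursor from mature enzyme.
3. Every gel will include wild type to mark the mature form, empty vector to mark the precursor, and the full-length line to show what rescue looks like.
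4. I will probe for malate dehydrogenase and calculate the processed fraction as mature signal divided by the sum of mature and precursor signals, using unsaturated exposures. Since we have the thiolase antibody, I will probe for that too. Full-length DEG15 should restore both.
5. I will probe for the tag in the same extracts. A deletion can destabilise a protein, and detecting its transcript would not rule that out.
6. I will check that independent lines of each construct agree.

If a deletion restores the mature band, I will score it as able to process. If it accumulates well but leaves only precursor, I will score it as defective in the plant. If its protein is undetectable and nothing is processed, I will leave its activity undecided and look for a line that expresses it better.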